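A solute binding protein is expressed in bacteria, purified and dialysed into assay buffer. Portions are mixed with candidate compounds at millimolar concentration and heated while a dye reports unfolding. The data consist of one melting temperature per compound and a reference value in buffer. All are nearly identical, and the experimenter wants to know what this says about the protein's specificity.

A recombinant binding protein folds among host metabolites and can keep one through purification. Only free ligand crosses a dialysis membrane. With empty protein P and ligand L, KD = [P][L]/[PL], so the fraction able to escape is

[L]/([L] + [PL]) = KD/(KD + [P]).

For a KD of 0.2 µM and 20 µM empty protein, removal is about a hundred times slower than without binding. One dialysis can therefore leave many sites filled.

Equilibrium reasoning also predicts that excess ligand will stabilise occupied protein, but this prediction is unsafe. A true ligand can give no shift before stripping and around 10 °C afterwards. Carryover is the inferred explanation, and its frequency is unknown.

It follows that the sites must be emptied before flat data are interpreted. Dialyse against about four buffer changes with vigorous agitation, then repeat the original panel using 20–40 µM protein and 1–2 mM compounds. Failing that, unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter and rescreen. Check hits by calorimetry, where a stoichiometry approaching one indicates available sites.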